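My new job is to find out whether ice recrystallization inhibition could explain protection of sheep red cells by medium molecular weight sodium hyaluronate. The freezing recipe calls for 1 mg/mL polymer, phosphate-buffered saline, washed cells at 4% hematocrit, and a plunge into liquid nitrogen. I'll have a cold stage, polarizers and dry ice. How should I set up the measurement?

I'm being asked what one ingredient does inside a mixture. It is tempting to pull that ingredient out and study it cleanly, but any behaviour that depends on its neighbours would be lost along with them.

For me, the clean experiment would be hyaluronate against saline, with the red cells left behind. I'd expect no difference, and might cross off the mechanism. Yet this polymer does reduce grain size when sheep cells are present at around 8% hematocrit. The reason isn't established, and I can't assume that the effect extends to 4%.

So I need to test the complete mixture, because it may inhibit where the additive alone does not. I'll prepare saline, polymer, washed cells, and polymer plus cells, with matched cell pairs at 2%, 4% and 8%. For each of three independent replicates, I'll drop 6 μL from about 1.5 m onto a slide at −78 °C, anneal at −8 °C for 20 minutes, and average the ten largest crystals per field.

The sign to look for is a proportional drop from cells alone to polymer plus cells that clearly exceeds any drop in the cell-free pair. I'll check it with a sucrose sandwich assay on the same groups. If it holds at 4%, I'll report inhibition in the presence of cells that may contribute to protection.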